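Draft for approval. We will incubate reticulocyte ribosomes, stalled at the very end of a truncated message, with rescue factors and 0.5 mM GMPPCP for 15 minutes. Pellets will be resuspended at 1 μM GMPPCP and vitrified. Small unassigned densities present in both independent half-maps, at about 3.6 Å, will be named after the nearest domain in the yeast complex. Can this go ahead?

Comments. Noise is the usual objection to small features, but requiring them in both half-maps largely answers it.

However, a real feature can still be a reagent. When a construct leaves a binding surface unused, a concentrated additive may attach there and be carried into later steps. Here GMPPCP could occupy the message-free entry latch, and the draft would rename it as protein, implying a functional contact.

Such retention is only tentatively supported, but pelleting and a nominal 500-fold dilution cannot be trusted to prevent it. Amend the last step:

1. List GMPPCP as a candidate at 0.5 mM.
2. Size any latch density against a resolved nucleotide.
3. If it is comparable and isolated, fit GMPPCP before any yeast domain.
4. Compare other additives and ions, refining in one half-map and testing in the other.
5. Leave doubtful density unmodeled, and report a sound GMPPCP fit as probably arising from reconstitution.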